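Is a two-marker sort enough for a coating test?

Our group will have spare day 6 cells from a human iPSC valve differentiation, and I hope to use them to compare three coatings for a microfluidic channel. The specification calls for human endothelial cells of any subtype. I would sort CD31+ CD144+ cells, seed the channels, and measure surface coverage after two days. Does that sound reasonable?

Yes, that sort fits your specification. The time to go further is when an experiment needs endocardium or valve cells in particular. The CD31+ CD144+ product of the Cai valve protocol expresses the vascular marker CLDN5 alongside the endocardial marker LEPR, so someone with that aim should try a LEPR+ CLDN5− gate and verify it with other genes.

You can use any endothelial subtype. Whether the pool holds two cell types or one immature type with varying markers, it meets that requirement, and subdividing it would cost you cells and antibodies.

Gate on live single cells, set your boundaries with the normal staining controls, and take the entire double-positive population. Mix it well and seed every coating from the same suspension at the same density, so that each starts with equivalent material. Keep the medium, flow and imaging settings constant, and repeat with independent differentiations.

Describe them in your report as iPSC-derived endothelial cells, and book the CD31 and CD144 sort.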